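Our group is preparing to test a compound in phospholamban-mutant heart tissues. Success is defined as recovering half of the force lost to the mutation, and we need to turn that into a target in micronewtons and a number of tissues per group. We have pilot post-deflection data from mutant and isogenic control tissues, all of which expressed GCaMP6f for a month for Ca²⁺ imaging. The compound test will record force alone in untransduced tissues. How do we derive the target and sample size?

Both quantities depend on the untreated force gap, so begin with what the pilot measured.

Let C and M be mean control and mutant forces without transduction. The vector multiplies them by factors vC and vM. Sustained Ca²⁺ binding by GCaMP6f multiplies them again by sC and sM. The pilot ratio is therefore

R(sensor) = (M / C) × (vM / vC) × (sM / sC).

Using it as M / C assumes that these factors cancel. However, buffering can relieve damage in mutants, making sM greater than one, while weakening controls, making sC less than one. Even at equal expression, the sensor may already have done part of the compound's job.

The pilot cannot separate these factors, so proceed as follows.

1. Divide both lines into untransduced, empty-vector and sensor arms, starting with eight tissues each and repeating across batches. Match viral dose, age, pacing and external Ca²⁺.

2. Obtain M and C from the untransduced arms. The required gain is Δ = (C − M) / 2, and the target force is M + Δ.

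3. Calculate each arm's mutant-to-control ratio. R(empty vector) / R(untransduced) isolates vM / vC, while I = R(sensor) / R(empty vector) isolates sM / sC. An I above one indicates masking, and absolute forces reveal which genotype changed.

4. Estimate the interval for I from the genotype-by-vector interaction on log force, allowing for batch. Reuse the pilot only if meaningful vector and sensor effects are excluded.

5. With σ as the standard deviation among untransduced mutants, use n ≈ 16σ² / Δ² per group for 80% power at a two-sided 5% level. Balance treatments within batches, and allow for batch variation in response.

If the sensor hid half the gap, the pilot would halve Δ, setting too easy a target and, at equal variance, quadrupling n. Evidence for such masking is limited to one patient background, so measure it instead of borrowing a correction factor.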